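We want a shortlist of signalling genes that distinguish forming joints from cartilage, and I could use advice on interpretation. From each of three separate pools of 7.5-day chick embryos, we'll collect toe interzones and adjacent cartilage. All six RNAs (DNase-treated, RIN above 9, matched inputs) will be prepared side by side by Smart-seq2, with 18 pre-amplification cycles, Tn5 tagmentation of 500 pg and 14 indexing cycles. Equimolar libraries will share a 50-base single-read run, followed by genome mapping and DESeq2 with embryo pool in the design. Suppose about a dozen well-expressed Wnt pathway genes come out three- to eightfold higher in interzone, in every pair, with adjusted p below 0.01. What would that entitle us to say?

For processing to create these differences, it would have to favour the same transcripts three- to eightfold in one tissue across all three pools. Biases attached to a gene's sequence largely cancel, because each gene is compared with itself.

The first possibility is unequal RNA quality or conversion. Cartilage proteoglycans can accompany RNA through extraction and inhibit enzymes, while divalent ions in DNase buffer can fragment RNA on heating, which oligo-dT priming turns into 3′ bias. RIN values above 9 argue against significant degradation, and inhibition would mainly lower overall yield. Inhibition severe enough to matter should show in the cDNA traces and library complexity.

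The second is selective library construction and reading. Template switching favours some transcript ends, PCR favours shorter molecules of moderate GC content, Tn5 has insertion preferences, and clean-up beads select by size. All act similarly on both tissues. The 18 plus 14 cycles, tube losses and 500 pg sampling can add duplicates and noise, chiefly for rare transcripts. Index misassignment on the shared run would slightly reduce differences, while ambiguous mapping of 50-base reads would remove similar fractions from each tissue. None is likely to produce consistent severalfold changes in a dozen well-expressed genes.

The third is composition, since abundant matrix transcripts take up reads in cartilage and make other genes look lower. DESeq2's median-of-ratios normalisation resists this, and it would take a shift across much of the transcriptome to defeat it.

The result would justify saying that these Wnt pathway transcripts are reproducibly enriched in toe interzone relative to adjacent cartilage at 7.5 days, and that they belong on the shortlist. It would not establish greater Wnt signalling or a requirement in joint formation, particularly if the list includes antagonists. In situ hybridisation, followed by a pathway reporter or perturbation, would address location and function.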